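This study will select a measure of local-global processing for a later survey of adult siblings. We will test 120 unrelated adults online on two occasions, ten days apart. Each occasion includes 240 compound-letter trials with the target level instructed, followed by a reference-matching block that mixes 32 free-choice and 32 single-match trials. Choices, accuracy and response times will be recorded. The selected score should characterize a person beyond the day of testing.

Selection will rest on retest correlations. Split-half rankings ignore task differences in stability and could select the less durable score. We anticipate high consistency but retest near 0.3-0.4 for letters, against 0.6-0.7 for matching. The forecast for matching times is provisional because evidence is sparse.

Letter and single-match bias will be median correct local minus global response time. Preference will average free choices, coded +1 for global and −1 for local. Letter accuracy under 0.6 in any level-by-congruence cell will flag possible wrong-level responding.

For every score, we will compute each occasion's split-half h, its reliability R = 2h/(1+h), the retest correlation r, and stability = r/√(R₁R₂). Bootstrapping participants will supply 95% intervals.

High h with low r will be read as probable state dependence, which lengthening cannot remedy. Low matching h, even corrected, will not be treated as an upper bound, since each half-score uses at most eight trials per median. Where r equals or exceeds it, we will add trials.

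Finally, we will correlate the three scores, expecting the matching measures to converge and letter bias to stand apart.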